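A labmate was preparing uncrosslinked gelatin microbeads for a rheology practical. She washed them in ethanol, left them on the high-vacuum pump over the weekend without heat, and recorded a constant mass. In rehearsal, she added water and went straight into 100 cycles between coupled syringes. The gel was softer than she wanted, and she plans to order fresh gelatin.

She should look at her drying before replacing the gelatin. Even unheated, high vacuum slows water uptake, and shear cannot bind beads that have yet to hydrate. Her present powder should stand in water for an hour before otherwise identical mixing. A firmer gel would confirm the explanation.

For students to mix without waiting, she should dry the next batch thinly in ventilated air for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, with no vacuum afterward. It is ready when its mass holds steady and it absorbs a 20 µL droplet in roughly one second.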